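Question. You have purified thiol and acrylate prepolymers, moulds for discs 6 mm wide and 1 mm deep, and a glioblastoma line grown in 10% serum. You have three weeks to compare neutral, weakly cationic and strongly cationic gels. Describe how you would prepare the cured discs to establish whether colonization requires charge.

Model answer. A claim of necessity rests on the sample that lacks the feature. If processing makes that sample fail, while the feature shields the others, an optional property will seem obligatory.

The neutral gel is the vulnerable sample here. After a simple rinse it supports few cells, as does the weakly charged gel, probably because extractable material remains despite pure starting polymers. Strong charge compensates, so rinsing alone would exaggerate its importance.

I would therefore compare rinsed and dialyzed discs of each formulation. Dialysis would run for several days against excess water, renewed daily, and be followed by one hour in 70% ethanol. Extra undialyzed discs would receive ethanol alone. After three sterile PBS washes and an hour in medium at 37°C, I would seed everything together, beside plastic controls, and count on days 3 and 7. Recovery of neutral gels to the cationic level would show that charge isn't required.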